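When no drug crosses a skin sample from a liquid reservoir above hydrogel microneedles, it is tempting to call the drug impermeable. Yet loosely weighted needles can lift out, and then deliver nothing. A blank result may mean that something inserted at the start did not stay inserted.

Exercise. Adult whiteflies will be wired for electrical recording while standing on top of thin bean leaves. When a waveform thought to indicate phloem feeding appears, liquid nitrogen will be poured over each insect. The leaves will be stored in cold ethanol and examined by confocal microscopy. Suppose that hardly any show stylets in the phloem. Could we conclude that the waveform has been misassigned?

Solution. Both procedures assume that a lightly held probe stays in position after liquid is added, although small forces can unseat it. The stylets match the microneedles, the leaf matches the skin, and the insect's grip matches the loose weight. Lost stylets would make phloem contact seem rare, so the result cannot overturn the assignment. Direct pouring tends to dislodge aphids and extract their stylets, and we should suspect this in whiteflies.

Microneedles can be clamped down, but a live insect must be screened from the flow. Rotate leaf and tether together until the whitefly hangs below, confirm the waveform, and pour on the opposite face. Compare retention and tissue preservation between orientations, and interpret only visible tips. Even protected aphids retain stylets just once in two or three tries, so start with at least twenty to thirty freezes for ten specimens and adjust from the pilot.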